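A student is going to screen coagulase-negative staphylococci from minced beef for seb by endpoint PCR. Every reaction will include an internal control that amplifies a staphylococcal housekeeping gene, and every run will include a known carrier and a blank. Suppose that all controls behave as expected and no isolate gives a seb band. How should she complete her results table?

Read the controls first, because a negative depends on them.

Question 1. What do they establish?
They show that each extract contained amplifiable DNA and that the seb assay worked.

Question 2. When would this screen need qPCR against a single-copy gene and a verified carrier?
It would when claiming carriage from a band. These bacteria can give faint, correct products from mere traces, even after restreaking.

Question 3. Does that affect her table?
No. Traces add positives without concealing carriers, and she has no bands to explain. She enters every isolate as PCR-negative for seb without further testing.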